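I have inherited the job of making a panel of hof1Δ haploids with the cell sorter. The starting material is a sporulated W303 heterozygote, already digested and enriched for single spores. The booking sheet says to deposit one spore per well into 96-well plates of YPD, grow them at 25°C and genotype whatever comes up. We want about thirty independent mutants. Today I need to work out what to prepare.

I must fill the wells with fully supplemented synthetic glucose medium instead of YPD. Keeping things at 25°C is not enough, since W303 hof1Δ spores die on rich plates at that temperature, while most grow on synthetic ones. Following the sheet could leave me with only wild types. That behaviour is known from agar, so I will also sort onto synthetic complete agar and check that each format gives roughly one mutant per wild type. Later cultures, including those for freezing, will stay in synthetic medium at 25°C because YPD harms growing mutants too.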